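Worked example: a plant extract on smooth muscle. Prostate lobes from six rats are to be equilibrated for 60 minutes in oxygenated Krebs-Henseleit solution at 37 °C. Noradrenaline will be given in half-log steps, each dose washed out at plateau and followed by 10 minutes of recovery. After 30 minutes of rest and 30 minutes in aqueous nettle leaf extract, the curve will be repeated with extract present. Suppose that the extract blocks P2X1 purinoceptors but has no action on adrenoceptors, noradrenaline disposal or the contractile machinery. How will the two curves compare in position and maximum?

The extract curve always comes second, after the tissue has spent some hours in the bath and received a full series of noradrenaline doses. Any change in sensitivity with time would therefore be combined with the effect of the extract. To alter the comparison appreciably, however, the first series would have to leave lasting desensitisation or fatigue, or the tissue would have to be still settling or already deteriorating.

This protocol gives little reason to expect any of these. The lobes have an hour to equilibrate before dosing. Each dose is removed as soon as the response plateaus and is followed by 10 minutes of recovery, so exposure to high concentrations is brief. A further hour without agonist separates the curves. Small pieces of smooth muscle normally remain responsive for many hours in warm, oxygenated Krebs-Henseleit solution. Some modest drift is possible, and a parallel vehicle-treated lobe would measure it, but it should be small beside the half-log dose spacing.

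The outcome thus depends on the pharmacology. Added noradrenaline contracts prostatic smooth muscle by acting directly on α1-adrenoceptors, chiefly the α1A subtype. P2X1 receptors are channels opened by ATP, which sympathetic nerves release alongside noradrenaline. Here the nerves are not being stimulated, and the contraction does not require ATP release, so P2X1 blockade removes essentially nothing from the response. Because the extract also leaves noradrenaline disposal and the contractile machinery untouched, neither the concentration reaching the receptors nor the force available will change.

The two curves should be essentially superimposable, with the same EC50 and maximum within ordinary experimental variation. The extract's blocking action would instead show up against ATP, α,β-methylene ATP or the purinergic component of a nerve-evoked contraction.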